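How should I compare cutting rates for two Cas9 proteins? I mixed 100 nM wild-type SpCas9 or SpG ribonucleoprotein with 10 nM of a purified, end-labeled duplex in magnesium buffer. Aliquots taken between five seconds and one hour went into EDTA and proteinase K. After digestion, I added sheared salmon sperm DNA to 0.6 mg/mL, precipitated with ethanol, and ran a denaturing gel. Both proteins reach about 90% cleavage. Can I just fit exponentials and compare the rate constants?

Yes, the ordinary analysis is right for these reactions.

That much salmon sperm DNA would matter if it were present while Cas9 was searching. Sheared genomic DNA can inhibit much more than the same mass of plasmid, leaving wild-type at a low plateau and PAM-relaxed enzymes with no visible product. In that case each competitor needs its own titration. Yours went in after the magnesium was chelated and the protein digested. It is simply a precipitation carrier and cannot have affected the kinetics.

You can proceed as follows.

1. Quantify the substrate and product bands from an unsaturated image, subtracting local background. The carrier has no label, so it contributes no signal.
2. Calculate Y = product/(product + substrate) for each lane. Taking the ratio within a lane corrects for differences in loading and overall pellet recovery.
3. Fit Y = A(1 − exp(−kt)) to each time course, allowing both the amplitude A and the rate constant k to vary.
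4. Inspect the residuals. Add a second exponential only if they show a reproducible pattern and the data define both phases.
5. Confirm that several points lie on the rising part of each curve. If cutting is nearly finished at five seconds, collect earlier points or give the rate as a lower bound.
6. Fit independent repeats separately, then report A and k with their uncertainties and take the ratio of the rate constants. State the guide, PAM, temperature, magnesium concentration and enzyme concentration.

The ratio tells you how the two proteins compare on this target in the absence of competitor, which is the experiment you performed. There is no reason to titrate the carrier.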